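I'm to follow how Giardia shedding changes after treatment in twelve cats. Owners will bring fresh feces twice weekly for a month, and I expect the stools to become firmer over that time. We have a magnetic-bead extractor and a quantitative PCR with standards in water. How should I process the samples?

I'll be reading quantities from a complex material against a clean calibration. Whatever accompanies a target can weaken its detection, so removing the extras may raise the signal. In plasma mass spectrometry, taking out sodium can even boost some sodium-bound molecules, probably because the excess hampers their ionisation. My unwanted passengers are fecal inhibitors. They would lower the counts and could make a lingering infection look cured.

Loaded directly, cat feces can inhibit PCR in almost every extract, and firmness is no guide, so every time point needs cleanup. I'd instinctively keep solvent away from scarce DNA, but it should mostly stay with the solids, and yield tends to rise. In the hood I'll mix 100 mg with 1 mL of 2:1 chloroform:methanol, spin for five minutes, and dry all the solids at 40°C before extraction. I expect three to four cycles less delay. I'll first verify that known positives amplify no later, then dilute or repurify any extract that holds added control DNA over a cycle behind water.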